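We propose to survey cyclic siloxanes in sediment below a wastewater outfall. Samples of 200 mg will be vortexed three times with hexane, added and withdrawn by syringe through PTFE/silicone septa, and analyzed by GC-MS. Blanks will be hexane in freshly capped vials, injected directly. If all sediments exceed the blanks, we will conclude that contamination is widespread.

Only the samples have their container's lining breached and then rinsed. A damaged lining exposes its backing to extraction, and controls spared that damage cannot reveal it.

The backing here is silicone, a source of the very compounds being sought. MTBE leaches it heavily once punctures crack the PTFE, and I suspect that hexane will too. Clean sediment could then appear polluted, so the conclusion would be unsafe.

Run blanks through every puncture and vortex, comparing these septa with unbacked PTFE discs. The discs cut polysiloxanes more than a hundredfold with MTBE, and this comparison should show whether they help with hexane. If so, use them throughout, with a conical side-port needle, since blunt ones can core them. They don't reseal and your analytes are volatile, so add labeled standards first, chill the vials and verify recovery over the longest wait.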